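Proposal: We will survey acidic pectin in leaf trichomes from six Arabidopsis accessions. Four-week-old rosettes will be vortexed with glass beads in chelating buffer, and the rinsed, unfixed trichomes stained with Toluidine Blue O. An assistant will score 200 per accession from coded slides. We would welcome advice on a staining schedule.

Review: Scoring colour by eye invites bias, but the coded slides take care of that. The dye must also enter whole cells, and a reagent that penetrates slowly can make its target seem scarce. Coarse cellulose powders yield too little glucose after a standard acid treatment, probably for this reason.

That problem requires material that is still hard to enter. Gently stirred trichomes mostly stay pale at five minutes and need about an hour, probably because they are intact. Yours will be vortexed, and vortexed trichomes mostly turn pink-purple within five minutes.

The customary short stain is therefore appropriate. Mix 20 µL of suspension with 20 µL of 0.02% aqueous dye, leave it for five minutes, mount in water and score by brightfield.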